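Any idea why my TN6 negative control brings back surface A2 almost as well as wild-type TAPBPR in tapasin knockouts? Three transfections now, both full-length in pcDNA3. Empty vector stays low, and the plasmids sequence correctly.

My best bet is the full-length format. TN6 disrupts binding to mature, folded MHC-I, but TAPBPR with its native anchor and tail stays largely in the ER and Golgi, where it also meets nascent molecules. Overexpressed TN6 can probably still help these fold and leave the ER, so it restores A2 despite editing poorly.

If you want a proxy for editing, fuse the luminal domain to the HLA-G transmembrane domain so it reaches the surface. Run wild type and TN6 in both formats, measure total and surface TAPBPR, and calculate relative rescue from A2 fluorescence as (TN6 − vector)/(wild type − vector). Both wild types should rescue, with TN6 scoring high as full-length protein and near zero as the fusion, though this may vary with cell line and expression. If you want to measure chaperoning, keep your constructs, use empty vector as the baseline and try a core-disrupting mutation as the inactive control.

Excess protein from pcDNA3 can also hide a partial defect, so titrate the plasmids side by side. Try 0.5, 2, 10, 50 and 250 ng per well of a 24-well plate, with 50 ng GFP plasmid and empty vector to 500 ng. Read A2 on GFP-positive cells at your usual time, and measure TAPBPR by intracellular staining or western blot, since higher TN6 expression could also hide a defect. If the curves separate, work near the half-maximal dose for wild type, or move to a weaker promoter or single-copy integration. If your existing runs included an expression marker, try regating on the dimmest positive cells.

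A less likely possibility is an indirect effect of loading the ER with protein, which empty vector doesn't control for. On the same plate, include an unrelated ER membrane protein, a different interface mutant such as TN5 (which may also rescue), and tapasin as a positive control. If the unrelated protein also raises A2, you need a lower dose with that protein as your baseline. I wouldn't rely on a co-IP to settle this, because weak but functional binding can be lost during washing.

Should TN6 still rescue as the fusion, don't treat that signal as evidence of editing. Use surface-targeted TAPBPR to load a fluorescent A2 peptide instead, comparing at matched surface expression, or measure exchange by fluorescence polarization with purified proteins, where TN6 remains a good negative.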